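How would I know that a blocker was doing only its job? I have been reading about autophagy assays, which count fluorescent spots accumulating when cellular breakdown is blocked. Long exposures shift counts even in mutants without autophagy, probably by upsetting something else. Removing the intended process exposes effects that would otherwise be booked to it.

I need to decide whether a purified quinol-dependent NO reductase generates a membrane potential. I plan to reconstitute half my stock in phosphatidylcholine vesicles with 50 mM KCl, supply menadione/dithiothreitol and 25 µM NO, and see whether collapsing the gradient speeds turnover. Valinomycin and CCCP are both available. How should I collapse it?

My ionophore corresponds to their blocker, and NO consumption to their spot count, so any action on the enzyme would be booked to the gradient. Their extra spots would inflate an estimate, but the known problem here runs downward. Valinomycin can directly inhibit this kind of reductase, enough to cancel a 40% stimulation. I could miss real charge movement.

Enzyme left in detergent will serve as my mutant, since it has no gradient. I will assay it with each ionophore, both together and solvent. The autophagy remedy is to limit exposure, whereas I can omit the offending compound altogether. Fresh vesicles will get only CCCP, at about 10 µM, provided that it leaves the detergent rate unchanged. Since NO above roughly 20 µM can hold back the uncoupled rate in particular, I will record separate traces and take both slopes at 7 µM.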